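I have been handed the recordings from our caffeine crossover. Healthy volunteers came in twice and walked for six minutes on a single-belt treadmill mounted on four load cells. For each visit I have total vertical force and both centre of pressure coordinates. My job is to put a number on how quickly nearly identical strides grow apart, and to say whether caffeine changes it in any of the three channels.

I need the slope of each log divergence curve's early rise, so first I must know where that rise ends. Waveform period won't tell me. Vertical force should bend at around 0.5–0.75 stride and mediolateral centre of pressure at 1.5–2, while the anteroposterior coordinate takes longest despite repeating every step. A shared one-stride fit would mix plateau into the first and truncate the others.

I'll take 150 unfiltered strides per visit, resampled to 200 points each. Each channel gets its own delay from the first mutual information minimum and a dimension from false nearest neighbours. Then I'll follow y(t), the mean natural log distance between nearest neighbours from different cycles, until it flattens.

With R = max(y) − y(0), my exponent is the slope fitted between the first crossings of y(0) + 0.1R and y(0) + 0.9R.

Those timings are only visual estimates from another treadmill, so I'll overlay my fits and vary the thresholds and curve length. If slow creep supplies most of the height, this rule won't suit. I'll also test speed as a covariate.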